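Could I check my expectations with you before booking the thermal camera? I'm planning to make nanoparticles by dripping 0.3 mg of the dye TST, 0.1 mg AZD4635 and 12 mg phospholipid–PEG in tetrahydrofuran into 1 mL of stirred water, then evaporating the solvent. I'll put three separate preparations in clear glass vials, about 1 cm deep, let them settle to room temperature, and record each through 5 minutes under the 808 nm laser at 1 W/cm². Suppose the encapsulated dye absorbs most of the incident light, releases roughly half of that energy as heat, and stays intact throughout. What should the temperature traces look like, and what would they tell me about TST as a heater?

I'll start with the heat budget. One millilitre at 1 cm depth presents about 1 cm² from above, so a beam covering that surface delivers about 1 W. On your assumptions, roughly 0.4–0.5 W becomes heat. The water takes 4.2 J per degree, giving an initial rise of about 0.1 °C per second, or around 30 °C in five minutes before allowing for the glass and heat losses.

Could the laser be warming the water or vial directly? Water absorbs only about 2% per centimetre at 808 nm, and clear glass absorbs little. That amounts to a few hundredths of a watt and perhaps 1–2 °C. It would need to be about ten times larger to rival the dye, so I don't think it threatens your reading, and a water vial will show the baseline.

I also wonder what the camera will see. Glass is opaque at thermal wavelengths, so a side view reports the wall temperature, which lags the liquid. That would lower the readings somewhat without hiding the heating, and aiming at the open surface avoids it.

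I therefore expect three similar, smooth traces that climb fastest at first and then bend as losses grow, ending roughly 15–25 °C above room temperature, probably short of a plateau. A narrower beam would give proportionally less heat. Such traces would show that encapsulated TST is an effective photothermal heater at this concentration and power. I'd book the camera, and record the cooling curve, absorbance and incident power too if you want a conversion efficiency.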